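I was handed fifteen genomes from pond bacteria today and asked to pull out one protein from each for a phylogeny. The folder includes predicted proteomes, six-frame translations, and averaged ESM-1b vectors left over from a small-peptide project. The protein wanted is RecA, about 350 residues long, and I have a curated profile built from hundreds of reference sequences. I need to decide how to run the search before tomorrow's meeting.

Those vectors remind me that cosine can lose short, divergent peptides in genome-wide searches with few known examples. For that job I would try Manhattan distance on unscaled embeddings, checking it on known members because other labs' findings vary. But RecA is long, strongly conserved and well represented, so ordinary profile searching suits it. I will run hmmsearch on each proteome with the profile's curated cutoff, keep the best full-length match, and check its conserved ATP-binding motifs. Then I will align the sequences and build the tree.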